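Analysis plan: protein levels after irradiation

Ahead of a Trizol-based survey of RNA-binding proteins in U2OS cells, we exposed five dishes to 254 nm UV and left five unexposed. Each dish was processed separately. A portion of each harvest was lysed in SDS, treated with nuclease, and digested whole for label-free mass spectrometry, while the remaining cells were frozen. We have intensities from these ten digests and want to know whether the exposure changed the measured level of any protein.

A hasty verdict would reject these separately handled controls as biased, and would waste a sound experiment. That objection applies when protein is collected from a Trizol interphase. Crosslinked complexes bring extra free protein into that layer, so a separate unirradiated extraction understates background. A binding claim then requires pooling isotope-labeled cells before extraction and showing an RNase-dependent gel shift.

These ten digests came from whole lysates. No step selected for complexes, and the question concerns protein levels, so the ordinary comparison is appropriate.

1. We will remove contaminants and decoy matches, log-transform the intensities, and normalize sample medians.
2. We will inspect replicate agreement and missing values, listing separately any proteins detected in only one group.
3. We will compare groups with a moderated t-test, treating each dish as a replicate and controlling the false discovery rate at 5%.
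4. We will report fold changes with confidence intervals, describing hits as changes in measured abundance.

The existing unexposed dishes are adequate controls, and no additional labeling is needed.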